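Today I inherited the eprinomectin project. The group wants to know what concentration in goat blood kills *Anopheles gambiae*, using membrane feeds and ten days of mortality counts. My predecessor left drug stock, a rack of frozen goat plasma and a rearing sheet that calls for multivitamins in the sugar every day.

I should spike fresh whole goat blood and allow vitamins for only 48 hours after emergence, with 10% sucrose afterward. With ivermectin, substituting plasma reduces lethality in *An. dirus* but increases it in *An. minimus*, so I have no transferable correction for that rack. Ongoing vitamins can also push an LC50 upward, while an early pulse mostly avoids this and apparently helps controls survive.

Neither effect is established for eprinomectin. My pilot will therefore include a sucrose-only group, and plasma stays out unless it matches blood at equal, partly lethal concentrations.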